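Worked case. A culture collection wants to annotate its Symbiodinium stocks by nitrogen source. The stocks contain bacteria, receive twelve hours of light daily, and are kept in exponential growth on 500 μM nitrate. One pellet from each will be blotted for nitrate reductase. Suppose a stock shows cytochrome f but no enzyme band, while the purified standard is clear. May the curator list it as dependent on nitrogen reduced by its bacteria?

Solution. The proposed entry turns a measurement of amount, made under constant conditions, into a statement about function. These can diverge, because a few catalyst molecules working continuously may process a great deal of material while escaping detection.

Here the amount is the band and the function is nitrate assimilation. The survey will err towards false negatives, and bacteria could be credited with work that the algae do themselves. Symbiodinium growing steadily on abundant nitrate can give an empty lane on a perfectly sound blot. A small but sufficient enzyme pool is the suggested reason, although it remains unproven.

The curator should instead test each stock in the state known to favour accumulation, shortly after nitrate is restored to starved cells. Three cultures are held without nitrogen for four days, sampled, and given 500 μM nitrate as their only nitrogen source, in the light. Pellets are taken at three and six hours, with the timing piloted for unfamiliar strains. A rising band near 110 kDa supports an entry of "inducible nitrate reductase protein". Any entry about assimilation requires activity or isotope measurements as well.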